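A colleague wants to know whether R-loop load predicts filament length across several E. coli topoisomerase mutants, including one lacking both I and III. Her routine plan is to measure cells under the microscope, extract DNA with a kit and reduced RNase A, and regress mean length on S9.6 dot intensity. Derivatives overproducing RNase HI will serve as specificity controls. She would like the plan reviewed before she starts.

The weak point is the horizontal axis. This extraction can leave double-stranded RNA that S9.6 detects, and the double mutant has especially high background unless it overproduces RNase HI. Her controls can thus lose signal without showing that it was hybrid, and the regression could relate cell length to RNA carryover. R-loops might themselves generate structured rRNA fragments, but that idea is untested and would not make those fragments hybrids.

She should digest all preparations with RNase III and measure the portion of the remainder that is sensitive to RNase H. A reasonable procedure, although rival ones have not been tried alongside it, starts with two 300 ng samples per strain in RNase III buffer. Each receives 2 U of RNase III, while just one receives 0.8 μg of RNase HI. Three hours at 37°C are followed by phenol/chloroform extraction, ethanol precipitation and equal loading on a shared membrane.

The microscopy can stay as it is. She should replace raw intensity with the drop caused by adding RNase HI to the tube, and fit cell length against that.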